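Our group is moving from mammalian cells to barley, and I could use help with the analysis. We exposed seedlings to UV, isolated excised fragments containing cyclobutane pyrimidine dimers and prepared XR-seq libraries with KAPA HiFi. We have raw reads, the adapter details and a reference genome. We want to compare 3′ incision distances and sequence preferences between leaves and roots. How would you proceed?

The priority is to establish which read ends represent cuts. KAPA HiFi can amplify fragments lacking a 3′ adapter by priming on insert bases that resemble its start. Trimming removes those bases, leaving a well-aligned read that ends roughly three or more nucleotides early, followed by a false motif. Unequal amounts of this could look like a tissue difference, so examine each library separately.

1. Trim and align with mismatches allowed. Score each length as its read count times its peak positional dipyrimidine frequency, and set boundaries where the score falls sharply. Do not assume the human range.

2. Retrieve the three reference bases beyond every 3′ end. For minus-strand reads, reverse-complement the three bases before the leftmost coordinate.

3. At each length, find the fraction matching your adapter's first three bases. Divide by the product of their background frequencies in barley. Enrichment concentrated in short reads suggests mispriming. Without enrichment, skip the filter.

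4. If enrichment appears, discard matching reads at all lengths. This step matters most. A length cutoff misses truncated reads of ordinary size, and extending reads would mean guessing their ends.

5. Inspect matches to just the first two adapter bases. Some excess may remain, but removing these costs many genuine reads for little benefit. Treat leftover adapter-like motifs as suspect.

6. Apply the same three-base exclusion to background sites. About 1–2% of genuine cuts are lost by chance, and that depletion is not biological.

7. Select reads whose only mismatch is cytosine to thymine, which marks deamination at the dimer. Plot its distance from the 3′ end by read length. Any excess at 1–3 nucleotides in short reads should shrink after filtering. This check will not transfer to 6–4 photoproducts.

Then compare the tissues, scrutinizing any strong motif. Standard Taq may avoid the problem in future libraries, but the evidence is thin. Test any replacement enzyme on a matching synthetic fragment lacking the adapter.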